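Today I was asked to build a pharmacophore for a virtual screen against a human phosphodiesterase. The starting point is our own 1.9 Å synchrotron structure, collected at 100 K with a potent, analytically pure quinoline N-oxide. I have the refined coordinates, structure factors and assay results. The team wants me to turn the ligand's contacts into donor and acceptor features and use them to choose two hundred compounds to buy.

Ligand coordinates come from fitting an assumed molecule to density from an irradiated crystal. Refinement never questions its bonds. A quinoline N-oxide can apparently rearrange during collection, most likely to the 2-quinolone, whatever the stock's purity. Evidence is scant, but that would move my acceptor about 2.6 Å and make the nitrogen a donor.

Before choosing features, I will calculate a simulated-annealing omit map without ligand or pocket waters, orient the ring from its shape and substituents, rule out flipping, and locate the oxygen. After N-oxide refinement, a hole at oxygen alone suggests loss. An accompanying positive peak 1.2–1.4 Å from an adjacent carbon suggests migration. I would then refine both isomers identically under separate restraints, weighing local residuals, relative oxygen B-factors and hydrogen bonding rather than R-free.

If the oxygen is on nitrogen, I proceed. If it has moved, we deposit the product under its own definition and report both compounds. Its oxygen contacts cannot then explain our assay potency or justify purchases on that basis. If the map is unclear, I keep the N-oxide and flag those features as uncertain.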